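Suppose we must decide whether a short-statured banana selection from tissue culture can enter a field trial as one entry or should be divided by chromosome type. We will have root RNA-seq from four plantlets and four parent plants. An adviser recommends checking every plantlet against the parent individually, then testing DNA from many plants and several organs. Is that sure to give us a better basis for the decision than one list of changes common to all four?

Yes, for detection: separate comparisons keep large losses that the common list throws away. The reason follows from how the samples arise.

A cultured banana line can be a mixture of plants with different megabase-scale allele losses, as is established for one chromosome in one triploid line. Let a fraction p of plantlets show a given loss. With n independently chosen plantlets and accurate calls, the chance that all show it is p^n. The chance that at least one shows it is 1 − (1 − p)^n.

For p = 0.9 and n = 4, the common list therefore misses the predominant change about a third of the time, while separate comparisons almost never do. For p = 0.1, even separate comparisons miss it about two-thirds of the time. Four plantlets can reveal a type, but they cannot certify uniformity.

The procedure follows. An allele can only be seen to disappear if it was reliably present, so start with sites heterozygous in all four parents. Demand depth above 10 and more than five reads for each called allele. A large event affects adjacent sites, so plot each plantlet's newly homozygous sites along the chromosomes and keep clusters crossing neighboring genes, however few plantlets show them. Compare each parent with the other three to see the background.

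RNA can lose an allele through silencing, and four samples say little about p, so turn next to genomic DNA from the roots of about 50 plantlets. A root can lack an allele that the same plant's shoot retains. Add three leaves, one stem, one rhizome and three roots from each of three plants, with matching parent tissues. These numbers are a recommendation that has not been weighed against other designs.

If DNA confirms different types, genotype the trial plants, enter the types separately and record chimeric plants as their own group.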